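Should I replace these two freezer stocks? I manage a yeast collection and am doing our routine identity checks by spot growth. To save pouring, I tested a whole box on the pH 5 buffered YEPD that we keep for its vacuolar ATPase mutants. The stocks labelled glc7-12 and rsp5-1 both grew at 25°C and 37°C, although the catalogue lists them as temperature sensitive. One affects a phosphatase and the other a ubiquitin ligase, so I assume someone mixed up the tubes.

Keep both stocks and retest them beside wild type on unbuffered and buffered YEPD at 25°C and 37°C. Despite their different functions, both alleles are suppressed on pH 5 buffered YEPD, so your plates could not establish identity. You would expect very poor growth there at 37°C if they also carried a vma deletion. Correct single mutants should fail only on the warm, unbuffered plate. If they grow there too, check the incubator and genotypes. The mechanism is unknown and the evidence covers just these two alleles, so test others individually.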